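How can bone stripped of mineral still give a mineral signal? According to today's reading, its organic matrix contributes a Raman shoulder that overlaps a phosphate band. Integrating the whole region overstates mineral, so the shoulder is fitted separately. I take from this that any scaffold sharing a target's detection window can be counted as target.

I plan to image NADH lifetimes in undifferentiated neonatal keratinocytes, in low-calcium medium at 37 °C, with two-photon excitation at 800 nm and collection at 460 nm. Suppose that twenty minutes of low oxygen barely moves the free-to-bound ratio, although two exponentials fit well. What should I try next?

I too would be measuring through a scaffold, whose steady signal could muffle a real change. My phosphate is bound NADH and my shoulder is keratin, which emits in the same band at about 1.5 ns. It would swell the slow amplitude, and I might call responsive cells unresponsive.

I can't borrow the bone remedy, because a third exponential won't reliably isolate keratin. Instead I'll move to 720–750 nm, below the sharp rise in interference near 780 nm. I'll sweep 725–810 nm beside fibroblasts, looking for a drift toward 1.5 ns in keratinocytes only. I'll also silence keratin 14, which should shorten mean lifetime relative to a non-targeting control, though it can't supply a correction factor. Then I'll repeat the oxygen challenge at the shorter wavelength.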